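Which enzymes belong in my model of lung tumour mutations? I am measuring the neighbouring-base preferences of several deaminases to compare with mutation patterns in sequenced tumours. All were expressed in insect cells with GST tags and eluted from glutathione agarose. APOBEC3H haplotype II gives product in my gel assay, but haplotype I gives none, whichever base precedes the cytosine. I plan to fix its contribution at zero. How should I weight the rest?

Your haplotype I is an insect-cell GST fusion that has been eluted, and that preparation can lose all measurable activity even when the bound protein works. Fixing it at zero could assign its mutations to other enzymes, so remeasure before weighting anything.

Capture fresh protein, wash the resin and use it at once. For each substrate, add 2 µL of 1 µM oligonucleotide to 18 µL of 50% bead slurry and mix for two hours at 37°C. Spin, take the supernatant through uracil DNA glycosylase and alkali, and quantify product/(product + remaining substrate) above gel background. Include E56A beads, a tube without glycosylase and a uracil-containing recovery control.

Treat haplotype II likewise, matching protein by stained gel. Expect broadly similar activity at equal amounts, although haplotype I is roughly tenfold less abundant in human cells.

Beads give approximate preferences for your model, but not dependable rate constants for weights. The elution effect is thinly documented and unexplained, so check it against an equal amount of eluate from the same batch.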